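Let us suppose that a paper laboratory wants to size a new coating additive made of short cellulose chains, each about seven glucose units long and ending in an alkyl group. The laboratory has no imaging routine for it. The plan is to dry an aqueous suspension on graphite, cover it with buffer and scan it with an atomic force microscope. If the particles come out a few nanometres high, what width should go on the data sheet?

A hasty data sheet could list widths that the tip never properly traced. Dried and rehydrated short p-nitrophenyl-labelled cellulose gives poorly tracked round features on graphite and measurable sheets on mica, both about 4 nm high. Whether alkyl-ended chains follow suit is unsettled, but if they do, a sensible height will mislead you.

So start with freshly cleaved mica, and compare it once with loaded graphite and a water-only graphite blank, processed alike. Rescan to check outlines, and discount round features if the blank has them too. If both supports give matching sheets, use either. If only mica gives stable sheets, measure there and report mica-bound, dried and rehydrated dimensions.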